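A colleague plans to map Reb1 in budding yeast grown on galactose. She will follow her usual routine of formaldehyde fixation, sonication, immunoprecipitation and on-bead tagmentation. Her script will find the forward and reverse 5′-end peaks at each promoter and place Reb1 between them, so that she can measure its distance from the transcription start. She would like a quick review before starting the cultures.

The library step needs changing. Her script relies on forward ends falling left of Reb1 and reverse ends falling right, but tagmentation of sonicated yeast chromatin puts many on the wrong side. This is best established for Ume6, and Reb1 appears similar. Resolution suffers, although the added coordinate error is unsettled. Ligating adapters to the sonicated ends preserves the separation. She should shear to 100–500 bp, immunoprecipitate, ligate, and call summits after shifting each strand inward by half the peak spacing. If she needs near-base distances, she should use ChIP-exo 5.0.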